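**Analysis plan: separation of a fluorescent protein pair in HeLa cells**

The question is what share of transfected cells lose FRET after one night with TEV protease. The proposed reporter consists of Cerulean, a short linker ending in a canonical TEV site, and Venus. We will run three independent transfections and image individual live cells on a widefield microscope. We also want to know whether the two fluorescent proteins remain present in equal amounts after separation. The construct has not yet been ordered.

**Construct.** We will amend the reporter so that FLAG directly follows the glycine at P1′, the first residue after the cut. This choice matters most to the result. In HeLa cells, the proposed linker is only partly cut overnight, even at a high protease dose. More than half of the FRET remains, cells vary widely, and acceptor is lost relative to donor. Both of our outcomes would therefore reflect a poor substrate.

We will not substitute methionine at P1′ to stabilize the released Venus, because it nearly abolishes cleavage in this setting despite being tolerated in vitro. Glycine followed by FLAG gives nearly complete cleavage with much less protease plasmid and preserves the acceptor. The reason FLAG helps is unsettled, and we will use FLAG itself because another charged spacer might not work. The tag will stay on the Venus fragment.

**Procedure.**

1. We will use human codon-optimized, C-terminally truncated TEV protease carrying S219V, T17S, N68D and I77V.
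2. We will transfect about 500,000 cells in a 12-well plate with 100 ng each of reporter and protease plasmid. Each transfection will have a matching reporter-only control.
3. Cells will incubate overnight at 37°C in 5% CO2.
4. Two hours before imaging, we will replate them on collagen-coated glass.
5. We will collect donor, acceptor and FRET images with calibrated three-cube imaging and calculate FRET efficiency and donor-to-acceptor ratio for each cell.

**Analysis.** We will plot every cell and report the median and spread of both quantities for each transfection. Reporter-only cells will define the uncut state, and a cell will count as having lost FRET when it falls below the fifth percentile of its control. Because partial cutting could also pass that threshold, we will report residual efficiency beside the count.

We expect FRET near zero, little scatter and a ratio near one. We will order the glycine–FLAG reporter and run all three transfections at 100 ng of each plasmid.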